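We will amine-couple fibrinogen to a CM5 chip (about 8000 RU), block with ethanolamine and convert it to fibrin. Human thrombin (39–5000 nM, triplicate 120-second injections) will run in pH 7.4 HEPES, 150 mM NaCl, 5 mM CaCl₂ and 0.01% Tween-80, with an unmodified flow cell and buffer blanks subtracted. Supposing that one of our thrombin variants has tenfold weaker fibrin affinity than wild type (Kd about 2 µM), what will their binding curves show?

Taking 2 µM as the wild-type Kd, I get 20 µM for the variant. With thrombin at about 37 kDa and fibrinogen at 340 kDa, capacity is roughly 870 RU per accessible site per molecule. Amine coupling will spoil some sites, but equally for both proteins.

Could micromolar thrombin simply stick to a dense protein layer? An unmodified cell would not correct for that. To blur the comparison, though, sticking would have to rival the variant's specific signal, roughly 100–200 RU at the top dose. That seems unlikely with physiological salt and Tween, and ethanolamine has capped the reactive esters. Neither these reagents nor calcium should disable fibrin's binding sites.

I also wonder whether thrombin's positive patches will bind the reference's carboxylated dextran, causing oversubtraction. Salt and calcium should screen most of that attraction, and the raw reference trace would reveal it.

I expect both proteins to reach plateaus quickly and dissociate quickly. Wild type will give a bending concentration curve, half-saturated at 2 µM and about 71% saturated at 5 µM. The variant's will be nearly linear, reaching about 20%, with responses almost tenfold lower at the bottom and 3.6-fold lower at the top. Its weaker binding will be clear, but estimating its Kd will require sharing the wild-type maximum response.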